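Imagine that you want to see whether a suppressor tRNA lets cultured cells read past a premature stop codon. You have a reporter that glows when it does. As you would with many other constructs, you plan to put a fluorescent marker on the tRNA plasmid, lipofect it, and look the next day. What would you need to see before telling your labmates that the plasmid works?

You need the percentage of all live cells showing readthrough. In lipofected A549 cells, that Pol II marker drives this percentage sharply down. And you can easily miss it, because with CMV at 20 hours, marked cells are as plentiful as usual and the remaining responders shine about normally. So, whatever your cells, run the marker-free plasmid alongside, with copies matched and total DNA balanced by promoterless filler. If yours does worse, try moving the marker to a second plasmid first. That may or may not help, so count responders again and choose on that count.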